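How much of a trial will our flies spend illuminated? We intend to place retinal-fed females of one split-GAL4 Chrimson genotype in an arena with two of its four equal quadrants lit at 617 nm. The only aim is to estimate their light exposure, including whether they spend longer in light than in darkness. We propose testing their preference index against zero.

Each video frame contains L flies in light and D in darkness. The illuminated fraction is p = L / (L + D), so PI = (L − D) / (L + D) = 2p − 1.

Assuming that evenly spaced frames represent the whole lit period, mean p is the average share of time spent in light. Hence that share is (1 + mean PI) / 2, and equal time in light and darkness corresponds exactly to zero.

Zero becomes misleading when the score is used to say what the targeted neurons do. Empty split-GAL4 controls with Chrimson are themselves attracted to red light, unlike empty conventional GAL4 controls, so that question requires a matched empty split-GAL4 comparison in the same arena.

Here the quantity wanted is exposure. A fly receives the same light whatever drew it into the quadrant, and subtracting a control would remove exposure that really occurred. Take one mean PI per group, test those values against zero, and estimate time in light as T × (1 + mean PI) / 2, where T is the total time the lamps are on.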